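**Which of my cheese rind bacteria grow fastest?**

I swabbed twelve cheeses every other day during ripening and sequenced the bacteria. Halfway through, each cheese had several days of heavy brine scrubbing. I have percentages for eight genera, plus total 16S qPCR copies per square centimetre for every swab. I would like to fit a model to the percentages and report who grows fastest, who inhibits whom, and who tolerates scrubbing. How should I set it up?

**Best answer**

Start with your qPCR values. Divide each by the overall mean to get N, and calculate its variance. Well below 1, Lotka-Volterra fits to percentages and to abundances should roughly agree. Near or above 1, do not rank growth from percentages. The two sets of growth rates can be unrelated, while interactions agree fairly well and scrubbing effects should agree best.

With proportions p, scrubbing indicator u and reference genus D, the model is:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Using percentages alone sets N to 1. You would expect that to hurt the interactions A most, but growth g goes first, possibly because the intercept absorbs the missing load effect. To check your cheeses:

1. Smooth the proportions as (p + 0.001)/(1 + 8 × 0.001), then multiply by N for abundances.
2. Pick as D the always-present genus with the lowest variance of Δlog p/Δt.
3. Regress daily rates of log-ratio change on the preceding proportions and u. Separately, regress daily rates of log-abundance change on the preceding abundances and u.
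4. Use ridge for both, since elastic net may drop different terms from each. Tune separate penalties for g, A and B by holding out whole cheeses.
5. Subtract D's parameters from the absolute fit, then correlate the fits separately for g, A and B.
6. Re-express scrubbing effects by subtracting that of the genus steadiest during scrubbing.
7. Compare held-out forecasts with predicting no change. Forecasts can be good even when growth rates disagree.

Your relative coefficients are differences from a reference, so weak effects have unreliable signs, and true arrivals or extinctions cannot be represented. This guidance rests on limited mouse gut evidence and is untested at variances far above 1, which makes step 5 worth doing. Even agreement there does not prove the biology.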